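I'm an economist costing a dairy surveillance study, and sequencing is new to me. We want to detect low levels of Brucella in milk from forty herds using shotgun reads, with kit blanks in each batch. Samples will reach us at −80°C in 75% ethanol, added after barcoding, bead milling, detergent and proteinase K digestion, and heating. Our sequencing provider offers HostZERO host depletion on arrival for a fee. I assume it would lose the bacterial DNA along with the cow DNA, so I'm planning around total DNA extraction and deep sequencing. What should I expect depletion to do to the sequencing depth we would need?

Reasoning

Host depletion of this kind relies on a physical difference between cells. It gently opens animal cells, destroys the exposed DNA with an enzyme, and only afterwards opens the bacteria, whose envelopes have protected their DNA. It saves sequencing only if the bacteria arrive intact.

These samples will already have been bead milled, digested with detergent and proteinase K, and heated, which should open most Brucella along with the cow cells. Ethanol and freezing preserve the released DNA but cannot restore its protection. A few bacteria might escape milling, but their membranes are unlikely to exclude the enzyme after the other treatments. Nor does the enzyme distinguish cow DNA from bacterial DNA. Barcoding, whether it means labelling tubes or tagging molecules, offers no shelter either. Both kinds of DNA should therefore be digested or washed away, leaving a small residue in which reagent contaminants loom larger. Kit blanks would reveal that contamination but could not recover the lost signal.

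Without depletion, the depth is set by the ratio of the two DNAs. A cow cell holds roughly 1,700 times as much DNA as a Brucella cell. As an illustration, milk with 100,000 cow cells and 100 Brucella per millilitre would give about six Brucella reads per ten million, so collecting thirty would take around fifty million reads. Tenfold fewer bacteria would require tenfold more sequencing.

The assumption behind the budget is very likely correct. Depletion should be expected to give no useful reduction in depth, and it could make weak positives undetectable at any depth. The study should decline the fee and cost total DNA extraction with deep sequencing, sized to the lowest concentration it needs to detect.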